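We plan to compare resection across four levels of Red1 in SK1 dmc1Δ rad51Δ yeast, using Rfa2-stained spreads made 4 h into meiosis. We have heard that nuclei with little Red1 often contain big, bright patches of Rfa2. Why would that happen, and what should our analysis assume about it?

**Expected pattern.** Reducing Red1 in this background makes large Rfa2 clumps more frequent. They lie in areas with little DAPI staining and are distinct from Zip1 polycomplexes.

**Explanation.** The reason is unsettled, as is the nature of the clumps. Their formation does not require resection, because they are frequent in rad50S cells, whose breaks stay unresected. That leaves open whether they hold some resected DNA in our strains. The analysis will assume no mechanism and will not convert total nuclear Rfa2 into resection.

**Cytology.** A scorer blind to genotype will assess at least 100 Zip1-positive nuclei at each dosage and in a matched rad50S control. The percentage with clumps will be an outcome in its own right, separate from foci and tracks.

**Primary outcome.** On CCT6 Southern blots, we will measure the share of each lane in bands above the parental fragment and deduct its 0 h value. Break levels will be determined separately to distinguish break number from tract length.

**Decision rule.** We will report a dosage effect on resection only if the DNA measurements show one.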